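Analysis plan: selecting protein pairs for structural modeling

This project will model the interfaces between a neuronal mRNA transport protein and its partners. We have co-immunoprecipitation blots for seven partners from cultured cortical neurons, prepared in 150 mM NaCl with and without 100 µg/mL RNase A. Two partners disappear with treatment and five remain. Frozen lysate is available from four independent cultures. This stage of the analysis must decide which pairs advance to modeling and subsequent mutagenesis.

A partner can survive RNase treatment because the RNA linking it to the bait was never cut. Tightly packed mRNA-protein particles can protect their RNA at physiological salt, so advancing all five remaining partners could mean modeling interfaces that do not exist.

The two released partners will be recorded as RNA-bridged without further testing. For the others, lysate from each culture will be adjusted to 150, 450 and 600 mM NaCl before digestion with 100 µg/mL RNase A. Every concentration will have an enzyme-free control, with identical incubation and washes.

The endpoint will be retention, defined as (partner/bait with RNase) ÷ (partner/bait without RNase), at the highest salt concentration where the control keeps the partner. Partners whose retention falls consistently will be excluded as RNA-bridged. Those lost through salt alone will be retested at intermediate salt and otherwise left unclassified. Those staying near one throughout will advance as candidates, with direct contact still unproven.

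Because no universal salt threshold is established and salt also affects the enzyme, we will measure residual RNA in every condition.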